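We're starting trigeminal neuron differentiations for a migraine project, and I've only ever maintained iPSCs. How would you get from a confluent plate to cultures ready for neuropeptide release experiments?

I'd use a placode protocol based on Dincer and colleagues (2013), allowing about eight weeks, but skip picking the placodes. The surrounding flat cells seem to maintain peptidergic fate, and picked neurons lose CGRP. Output may vary by line, so pilot it before scaling up.

1. Dissociate healthy iPSCs and seed densely on Matrigel with 10 µM Y-27632, starting induction at confluence.
2. Give 10 µM SB431542 with 250 ng/mL Noggin, withdrawing Noggin after two to three days so endogenous BMP can induce placode. Test both timings for your line.
3. Around day 11, check for SIX1 and PAX3 in a spare well.
4. Around day 15, gently dissociate everything with Accutase and seed 200,000 cells/cm² on Matrigel. Use Neurobasal with N2, B27 without vitamin A, 20 ng/mL BDNF, 0.2 mM ascorbic acid and 2 µM forskolin, optionally adding 50 ng/mL NGF. Avoid sorting and antimitotics.
5. Change half the medium gently twice weekly, adding 1 µg/mL laminin weekly to prevent peeling. Check BRN3A, peripherin, TrkA and CGRP at days 30 and 50.
6. From day 55, collect a 15 minute baseline in a small volume of HEPES saline, then stimulate equally long with 50 mM KCl. If release is weak, try 80 mM for four hours against a time-matched control. Match forskolin across wells, since it stimulates release. Add peptidase inhibitors, include a calcium-free control, and lyse the cells to express release as a fraction of content by ELISA.

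If trigeminal identity isn't essential, a Chambers-style neural crest protocol is more widely used and easier to learn. Rat trigeminal cultures make a good positive control and are the fallback if your neurons produce too little CGRP.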